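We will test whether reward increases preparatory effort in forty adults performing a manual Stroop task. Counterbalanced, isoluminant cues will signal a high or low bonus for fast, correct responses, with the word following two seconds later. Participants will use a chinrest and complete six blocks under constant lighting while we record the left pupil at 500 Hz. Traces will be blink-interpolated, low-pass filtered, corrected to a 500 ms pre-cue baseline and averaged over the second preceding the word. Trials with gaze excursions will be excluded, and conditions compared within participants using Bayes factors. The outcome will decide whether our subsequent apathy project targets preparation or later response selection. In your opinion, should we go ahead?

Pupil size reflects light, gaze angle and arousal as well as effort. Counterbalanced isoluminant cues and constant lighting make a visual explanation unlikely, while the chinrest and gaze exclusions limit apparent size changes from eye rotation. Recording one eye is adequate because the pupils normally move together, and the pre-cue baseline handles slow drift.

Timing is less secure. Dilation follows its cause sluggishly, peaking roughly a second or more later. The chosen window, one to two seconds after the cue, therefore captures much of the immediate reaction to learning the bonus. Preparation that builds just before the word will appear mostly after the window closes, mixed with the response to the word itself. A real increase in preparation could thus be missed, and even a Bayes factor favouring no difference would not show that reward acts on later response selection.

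Is preparation likely to come that late? The word always follows the cue by two seconds, and staying ready is costly, so participants have reason to mobilize just in time. A longer interval would probably only postpone their effort. The pupil would be starting to climb as the word appeared, with little size difference yet accumulated, and averaging the preceding second would dilute that difference further. The steepness of the climb should reveal it sooner, without relying on a distant baseline. Because cognitive responses to the word take roughly 400 ms to reach the pupil, the first samples after onset still mainly reflect preparation.

The study should proceed with dilation rate as its primary measure, fitted as a straight line from about 700 ms before the word to 300 ms after it, and mean size as secondary. That window is only a starting point, so its start should be fixed from the final rise in the trace pooled across conditions, before bonuses are compared. Steeper slopes accompanying faster responses would support targeting preparation, although reward-related arousal cannot be fully excluded.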